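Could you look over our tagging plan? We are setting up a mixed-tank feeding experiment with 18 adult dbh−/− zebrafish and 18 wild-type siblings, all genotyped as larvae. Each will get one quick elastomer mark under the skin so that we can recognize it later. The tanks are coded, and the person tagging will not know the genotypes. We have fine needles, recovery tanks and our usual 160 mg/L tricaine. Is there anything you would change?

Tag all 36 fish at 80 mg/L tricaine, and make that change before anyone starts. Your usual 160 mg/L often kills adult dbh nulls, whereas they survive half strength. Using one concentration also preserves the blinding and treats both groups equally.

1. Dilute 5 ml of buffered 4 mg/ml stock in 245 ml of system water.
2. Load the needle first, then immerse one fish. Mark it once it cannot stay upright and ignores a mild tail pinch, with its breathing still regular.
3. Give slow fish more time, and never top up the tricaine. If one continues to respond, recover it unmarked and settle on another approach with your veterinarian.
4. Put tagged fish straight into clean system water, rinsing it over the gills if breathing flags. Watch for normal swimming, and recheck that evening and the next morning.

The dose comes from one lab's experience with fin clipping, so confirm that it suffices for tagging. Have the code holder compare recovery times and any deaths by genotype.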